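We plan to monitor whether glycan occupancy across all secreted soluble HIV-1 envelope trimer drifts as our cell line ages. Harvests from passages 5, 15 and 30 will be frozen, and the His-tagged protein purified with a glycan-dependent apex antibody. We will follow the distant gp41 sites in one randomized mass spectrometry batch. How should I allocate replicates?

Instrument changes over the months needn't concern me, since everything runs together. However, every replicate passes through the same selective step, and an error in what gets collected repeats faithfully. In biofilm staining, treated films can retain extra dye during extraction, so tightly agreeing readings conceal a real increase.

My uncounted material would be trimer that misses the antibody. If older cells secrete more underglycosylated molecules and those escape capture, I could declare a drifting line stable.

I don't know that ageing does this, but selective antibodies can inflate occupancy by some 20 percentage points or more, even as far from the apex as gp41. I'll allocate at least two independent productions per passage, splitting each between the antibody and tag capture followed by size exclusion. That makes twelve preparations. I'll assess drift at each site in the tag-purified trimer, against the variation between productions.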